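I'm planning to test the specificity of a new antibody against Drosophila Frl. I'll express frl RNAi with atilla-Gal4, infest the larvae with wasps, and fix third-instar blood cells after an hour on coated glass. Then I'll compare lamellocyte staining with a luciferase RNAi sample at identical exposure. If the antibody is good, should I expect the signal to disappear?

Your test relies on a blank made by switching off synthesis shortly before you look. Such a blank is only as empty as protein turnover allows, and molecules made earlier will probably still be there to detect.

Because atilla-Gal4 is relatively weak and starts only as lamellocytes differentiate, I'd suspect that some real Frl will remain, though I can't tell you how much. You might take it for nonspecific binding and throw away a good antibody.

Make the blank with Tep4-Gal4 (Bloomington 76750). It is known for progenitor expression, but is also active in lamellocytes, more strongly than atilla-Gal4, and it does deplete Frl there. It spares plasmatocytes, giving you a staining control in the same field.

Add phalloidin and anti-Atilla so you can judge the knockdown independently. Loss of Frl, like loss of Rac2 or Cdc42, makes lamellocytes stellate. Don't add WAVE or Arp2/3 RNAi as your shape check, since those lamellocytes look normal. With a specific antibody, expect star-shaped, Atilla-positive cells that have lost most of their signal, next to plasmatocytes that still stain.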